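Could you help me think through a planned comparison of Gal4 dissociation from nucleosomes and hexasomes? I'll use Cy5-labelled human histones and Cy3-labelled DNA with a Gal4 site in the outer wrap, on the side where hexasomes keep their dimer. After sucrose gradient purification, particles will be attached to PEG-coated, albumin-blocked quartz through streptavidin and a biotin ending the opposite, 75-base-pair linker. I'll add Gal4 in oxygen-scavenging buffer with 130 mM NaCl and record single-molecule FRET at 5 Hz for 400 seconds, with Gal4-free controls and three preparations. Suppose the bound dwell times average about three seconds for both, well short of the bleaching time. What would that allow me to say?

Gal4 binding holds the outer wrap open, so each low-FRET dwell reports how long it stays bound before leaving and letting the DNA rewrap. Three seconds spans about 15 frames, which is comfortably resolved, and bleaching is too slow to cut many events short.

Could those dwells be dye blinking or spontaneous unwrapping instead? Spontaneous opening of the outer wrap usually lasts only tens of milliseconds, below your frame time, and the Gal4-free controls would reveal any longer dark or open states. Both particles also share the same dyes, tether and buffer.

If the dwell distributions are roughly single exponentials, the dissociation rate is about 0.3 per second for both. You can say that losing the far H2A–H2B dimer does not detectably alter Gal4 dissociation from the side that keeps its dimer, within the uncertainty across your three preparations. Any substantial difference in Gal4 occupancy at that site would then come from the binding rate, which you can obtain from the unbound dwells.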